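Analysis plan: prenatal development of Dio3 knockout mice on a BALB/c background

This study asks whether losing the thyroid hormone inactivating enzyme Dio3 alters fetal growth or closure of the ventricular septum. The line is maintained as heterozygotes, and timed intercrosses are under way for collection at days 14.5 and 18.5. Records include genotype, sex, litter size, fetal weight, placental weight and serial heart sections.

Because Dio3 acts in the uterus and placenta, wild-type intercross fetuses may themselves be delayed or malformed, which sibling comparisons would conceal. Each collection will therefore include concurrent wild-type × wild-type litters from colony breeders of matching age and parity.

For each age, we will report nulls versus wild-type littermates, those littermates versus offspring of wild-type parents, and the sum of both contrasts as the total phenotype. The wild-type groups will remain separate, hearts will be scored blind, and the dam will be the unit of replication between crosses.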